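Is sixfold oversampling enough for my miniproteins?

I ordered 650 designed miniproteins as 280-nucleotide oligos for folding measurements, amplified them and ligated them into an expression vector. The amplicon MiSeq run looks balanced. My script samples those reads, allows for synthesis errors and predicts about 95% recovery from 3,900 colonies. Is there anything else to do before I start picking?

Yes, sequence the plated library. Cloning can skew balanced inserts enough to cut that 95% to around half, though evidence is limited and yours may be fine. Scrape plates carrying far more than 3,900 colonies, sequence with minimal PCR, and save other plates for picking. For N picks, average 1 − (1 − u·p·q)^N over every design. Use its scraped frequency for p, zero if absent, and pilot clones for the pure, readable fraction u and perfect fraction q. If recovery plateaus early, remake the missing designs, because more colonies will mostly be repeats.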